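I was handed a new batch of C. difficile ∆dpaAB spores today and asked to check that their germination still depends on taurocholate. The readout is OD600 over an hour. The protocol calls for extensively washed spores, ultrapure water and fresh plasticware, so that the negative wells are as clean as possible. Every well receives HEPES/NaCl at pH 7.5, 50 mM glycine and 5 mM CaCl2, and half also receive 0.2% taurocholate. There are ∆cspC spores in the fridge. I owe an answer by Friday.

The standard approach is to exclude the tested ingredient as completely as possible, and its weakness is that thorough removal can take away something needed for a second purpose. That matters when the ingredient is calcium. These spores appear to need low-micromolar calcium, probably as a cofactor, besides responding to much higher levels as a co-germinant. If I were testing that signal, I would leave the background in place and study depletion separately with micromolar EGTA and matched add-back.

Here, though, every well gets 5 mM CaCl2. Whatever trace the washing removes is replaced many times over, on both sides of the comparison. Only taurocholate differs, so a very clean negative is just what I want. I'll follow the protocol as written.

1. I'll wash the spores and check by phase contrast that they still look dormant.
2. I'll make one master mix of buffer, glycine and CaCl2, then split it, adding taurocholate to 0.2% in one half and the same volume of water to the other.
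3. I'll fill the negative wells first, using fresh tips to prevent bile salt carryover, and start replicate wells at equal spore densities.
4. I'll run ∆cspC spores in both mixtures to see how much apparent change comes from settling.
5. I'll read OD600 for an hour and divide each curve by its starting value. Full germination costs dipicolinate-free spores only about 35% of their density, so I won't expect the wild-type 50%.
6. I'll resolve any borderline curve by checking pro-SleC cleavage.

If the taurocholate wells fall while the others track the settling control, I'll report that this batch requires taurocholate under these conditions. If both fall beyond that control, I'll check for carryover and repeat with fresh solutions. Neither outcome calls for an EGTA series.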